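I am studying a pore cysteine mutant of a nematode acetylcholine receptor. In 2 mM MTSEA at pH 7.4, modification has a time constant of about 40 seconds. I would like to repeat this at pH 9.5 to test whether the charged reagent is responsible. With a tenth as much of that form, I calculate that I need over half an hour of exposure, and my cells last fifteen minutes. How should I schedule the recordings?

You may have enough time. Millimolar MTSEA can nearly saturate modification, apparently because cysteine exposure is slow. Provisionally expect twofold slowing, with no boost from extra thiolate, and allow 320 to 400 seconds of exposure, extending it if there is no plateau.

That estimate has thin support, so also test 0.1 mM at each pH, accepting that the slowest runs may be incomplete. Calculate the charged fraction as 1/(1 + 10^(pH − 8.5)). Plot τ against inverse concentration separately for charged and neutral MTSEA, leaving the intercept free to reveal any floor. Favor the form that orders all conditions along one rising line.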